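When does a survey mostly describe its own admission rules?

Food microbiologists fingerprint Listeria innocua with two DNA-cutting enzymes. Certain resident clones give no pattern with one of them, possibly owing to methylation. Insist on both patterns and those clones vanish, making contamination look shorter-lived than it is.

Modellers find drug pockets by counting clusters of simulated probes. A minimum count taken from soluble proteins excludes many real regulatory pockets in membrane receptors, probably because probes are dispersed among other spots. Both rules concentrate their mistakes in one group.

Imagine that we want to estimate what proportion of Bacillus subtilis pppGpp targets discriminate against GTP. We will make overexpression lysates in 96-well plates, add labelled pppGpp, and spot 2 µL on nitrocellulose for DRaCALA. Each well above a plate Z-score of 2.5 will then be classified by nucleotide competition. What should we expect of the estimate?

We would be calculating a proportion among candidates that had already cleared a bar, and uneven losses distort proportions. Our missing clones, or undercounted pockets, are selective binders with modest signals. GTP-binding proteins probably obscure them by raising background and stretching the plate's distribution. Suspect, then, an estimate that is too low, by an unknown amount, and an exaggerated impression that targets generally bind both nucleotides.

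The analogies cannot supply the repair, which is to let GTP help with discovery. Put the full library through two passes, one without competitor and one with 100 µM unlabelled GTP. Work out Z-scores within each plate and condition, and accept wells above 2.5 in either. Demanding both would repeat the Listeria mistake. Confirm binding and selectivity with purified proteins, and report the proportion only as a share of detected targets, since weak binders of both nucleotides get no such rescue and the combined set could overstate selectivity.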